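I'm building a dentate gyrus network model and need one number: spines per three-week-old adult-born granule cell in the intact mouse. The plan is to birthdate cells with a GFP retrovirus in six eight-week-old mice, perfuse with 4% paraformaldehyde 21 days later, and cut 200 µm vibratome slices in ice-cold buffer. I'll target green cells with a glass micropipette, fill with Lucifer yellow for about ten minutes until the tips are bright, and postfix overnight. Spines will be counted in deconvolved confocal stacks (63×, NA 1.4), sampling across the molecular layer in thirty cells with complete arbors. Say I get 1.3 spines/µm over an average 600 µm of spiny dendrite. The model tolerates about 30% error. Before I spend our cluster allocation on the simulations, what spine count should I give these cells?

The direct estimate is 1.3 spines/µm times 600 µm, or 780 spines, so I need to decide whether anything separates that from the intact animal by more than about 30%.

Ice-cold buffer and slicing can make living dendrites lose spines and then regrow them in excess. Here, though, the tissue is perfused with paraformaldehyde before it is cut, so that remodeling cannot occur. The same goes for the pipette, ten minutes of dye loading and the illumination, none of which can induce spines in a fixed cell. Fixation and overnight postfixation can shrink tissue, but shortening raises density and lowers length by the same factor. With both measured in the same filled cells, it cancels in the product.

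The retroviral injection does act while the mouse is alive, and local inflammation could alter maturation. Three weeks have passed, however, and nothing here suggests damage large enough to warrant a correction. The virus labels cells dividing around the time of injection, and further divisions could make some a little younger than 21 days. That matters while spines are being added quickly, but thirty cells from six mice should still reasonably represent a nominally three-week-old cohort.

Filling to bright tips and sampling across the molecular layer guard against missing distal branches or favoring one input zone. Requiring complete arbors in 200 µm slices may favor compact cells, though these young arbors are fairly small. Light microscopy will also hide some spines directly above or below the shaft, but thin dendrites, a bright fill and deconvolution at NA 1.4 limit that loss. Both risks lean toward an undercount, yet the true mean would have to exceed about 1,100 before my estimate was 30% low, and I have no grounds to expect that or to invent a correction factor.

I'll give the cells 780 spines each and run the simulations, reasonably confident that this is within the model's tolerance.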